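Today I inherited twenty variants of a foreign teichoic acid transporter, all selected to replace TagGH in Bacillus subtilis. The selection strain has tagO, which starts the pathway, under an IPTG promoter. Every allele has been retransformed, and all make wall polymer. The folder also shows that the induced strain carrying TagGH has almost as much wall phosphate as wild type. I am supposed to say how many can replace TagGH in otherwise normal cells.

The natural first answer is nearly twenty, given that phosphate result. But it was obtained with TagGH, so it cannot tell me how much harder native tagO expression would be on a feeble transporter. Most could fail.

I need native tagO control, with an inducible spare tagGH kept on while I install each variant at the normal locus under the normal expression signals. Then I'll compare colony counts and sizes with and without inducer, including TagGH and unmutated foreign controls. I'll count only those that also grow and make polymer once the spare is deleted.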